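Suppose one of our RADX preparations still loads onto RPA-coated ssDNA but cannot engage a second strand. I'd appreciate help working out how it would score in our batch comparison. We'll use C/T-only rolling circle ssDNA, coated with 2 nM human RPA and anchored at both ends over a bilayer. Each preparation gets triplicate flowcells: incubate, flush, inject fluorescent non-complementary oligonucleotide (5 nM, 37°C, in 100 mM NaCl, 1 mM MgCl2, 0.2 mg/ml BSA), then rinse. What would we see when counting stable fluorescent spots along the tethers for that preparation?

You would see few or no stable spots along the tethers. That preparation should score near background in all three flowcells, clearly below batches that can bridge.

The fluorescence is on the incoming oligonucleotide, so RADX loading produces no signal by itself. A spot survives the rinse only if something holds that second strand to the tether, which is the activity this preparation lacks.

Could the oligonucleotide stay there without RADX's help? It is non-complementary, and the C/T-only tether offers little opportunity for accidental pairing beyond a few bases, which would not last at 37°C in 100 mM NaCl. Capture by the RPA coat is also unlikely to be substantial. RPA's high-affinity DNA-binding domains are already engaged with the tether, free protein has been flushed out, and brief contacts with a transiently exposed domain should rarely retain an oligonucleotide supplied at 5 nM through a rinse. The bilayer and BSA suppress surface sticking, and stray surface spots generally won't line up with a tether. These routes might contribute an occasional spot, but should not make a defective batch look active.

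Compare stable spots per tether, or per unit tether length, using flowcells as the replicates. This preparation will correctly rank as deficient in second-strand capture, even though it loads normally.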